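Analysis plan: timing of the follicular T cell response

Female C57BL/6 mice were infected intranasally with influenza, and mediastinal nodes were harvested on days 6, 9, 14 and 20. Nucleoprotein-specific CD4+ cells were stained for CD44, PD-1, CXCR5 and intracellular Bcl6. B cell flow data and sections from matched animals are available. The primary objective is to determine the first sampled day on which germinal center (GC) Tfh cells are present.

PD-1^hi CXCR5^hi cells will be classified as GC-Tfh only if two conditions hold. Their Bcl6 mean fluorescence must clearly exceed that of intermediate PD-1+ CXCR5+ cells under unchanged gates, and GC B cell counts and GL7+ IgD-negative areas must demonstrate GCs.

Bcl6 positivity alone would give a premature date, because cells with intermediate Bcl6 occupy this gate before GCs arise. We expect similar intensities in both gates on day 6 and a much brighter high gate by day 14. Because reports differ, the analyst will test that expectation before assigning onset.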